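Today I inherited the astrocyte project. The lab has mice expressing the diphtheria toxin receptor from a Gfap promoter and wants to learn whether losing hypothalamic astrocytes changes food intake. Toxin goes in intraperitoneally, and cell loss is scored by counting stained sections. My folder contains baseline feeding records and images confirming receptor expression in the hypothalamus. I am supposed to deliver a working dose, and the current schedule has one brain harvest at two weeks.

I should map Gfap expression throughout the body first, then build the pilot around low doses and early harvests. Enteric glia and nonmyelinating Schwann cells are obvious candidates, and circulating toxin may reach them more easily than it reaches most astrocytes. If I just escalate until hypothalamic counts fall, I could mistake a gut problem for central control of appetite.

Microglial drivers carry the same risk. Lung interstitial macrophages share Tmem119 and Cx3cr1 and can be lost at around a tenth of the dose that reduces microglia. I cannot assume that ratio for Gfap, so I have to measure ours.

I will stain candidate organs for the receptor itself. Then I will test vehicle and threefold dose steps reaching at least tenfold below the brain-effective dose, alongside injected receptor-negative littermates. I will count each population in brain and periphery on days 1, 3, 7 and 14, since a late sample could miss transient loss.

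If some dose removes only peripheral cells, it joins the feeding experiment. Altered intake there would argue against astrocyte loss as the whole explanation.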